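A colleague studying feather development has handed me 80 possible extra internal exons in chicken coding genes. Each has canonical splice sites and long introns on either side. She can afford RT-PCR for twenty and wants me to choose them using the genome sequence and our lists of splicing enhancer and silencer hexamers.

Genuine exons tend to be silencer-poor and enhancer-rich relative to neighboring intron, whereas most lookalikes match it. Internal counts alone would miss that. I'll measure fractional motif coverage in each candidate, De, omitting 3 nucleotides per end, and in 100 nucleotides from each adjoining intron, pooled as Di, omitting the nearest 20 upstream and 6 downstream. Then I'll compute (De − Di) / max(De, Di) per list, or zero without matches, favoring negative silencer and positive enhancer scores. Since this comes from human genes, I'll first confirm that it separates known chicken exons from pseudo-exons.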